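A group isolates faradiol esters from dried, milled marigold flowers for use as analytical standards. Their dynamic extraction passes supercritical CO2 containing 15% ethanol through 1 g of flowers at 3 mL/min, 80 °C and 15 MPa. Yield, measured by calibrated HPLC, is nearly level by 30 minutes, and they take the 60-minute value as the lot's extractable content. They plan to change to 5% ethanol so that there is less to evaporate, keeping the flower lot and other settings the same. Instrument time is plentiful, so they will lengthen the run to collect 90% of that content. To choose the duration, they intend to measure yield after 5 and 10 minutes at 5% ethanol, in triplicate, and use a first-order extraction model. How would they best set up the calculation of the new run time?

A first-order curve needs a rate constant and a plateau, and the convenient calculation fixes the plateau at the known content, fits k to the early yields, and gives a run time of 2.3/k. The content itself seems a sound target, since the HPLC is calibrated, the lot is unchanged, and the yield had nearly stopped rising by 30 minutes. But that plateau was measured with 15% ethanol. Would 5% reach the same one?

At 80 °C and 15 MPa, CO2 has less than half the density of water and is a weak solvent for large triterpene esters. Ethanol raises their solubility, and it also helps swell plant tissue and release adsorbed material. With less of it, everything might simply come out more slowly, or some of the esters might stay behind for any practical length of run. Results differ between labs on whether weaker solvent conditions lower the plateau, and nothing measured so far tells me which applies here.

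Suppose only 70% is readily accessible, with a rate constant of 0.1 per minute. The yields at 5 and 10 minutes would be about 28% and 44% of the content. A curve forced toward 100% fits those well and promises 90% at about 38 minutes, when the run would actually deliver 68%. Letting the plateau float is little help, because two time points would then fix two parameters, leaving nothing to reveal a slow tail. Triplicates improve precision without showing what happens later.

Seeing that later part costs little when instrument time is plentiful, and evaporation sets a natural limit. At 0.15 mL of ethanol per minute, a 180-minute run collects the same 27 mL as the present hour, and 90 minutes matches the nearly complete half hour.

I would therefore extend the triplicate runs at 5%, collecting fractions at 5, 10, 20, 40, 60, 90 and 180 minutes, and interpolate the time at which cumulative yield crosses 90% of the original content. I cannot predict whether it will. If it has not crossed by about 90 minutes, they should keep 15% ethanol and stop at 30.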